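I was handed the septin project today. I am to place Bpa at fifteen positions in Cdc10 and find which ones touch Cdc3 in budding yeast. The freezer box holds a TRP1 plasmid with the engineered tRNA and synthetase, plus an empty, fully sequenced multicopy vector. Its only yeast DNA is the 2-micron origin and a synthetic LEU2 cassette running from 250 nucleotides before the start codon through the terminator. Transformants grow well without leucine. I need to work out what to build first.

Using LEU2 in a Bpa experiment makes me check how much flanking DNA came with the marker. In pESC-LEU, a leucine tRNA gene starts 463 nucleotides before the start codon, and it is reported, only qualitatively, to hurt incorporation badly. With that vector I would delete the HpaI–SfoI segment before making any mutants.

My cassette extends just 250 nucleotides upstream, though. A tRNA gene is short, so that one lies wholly outside the cassette, and the full sequence shows no other chromosomal DNA. I have nothing to remove, and trimming further would only endanger a working promoter. I will use the vector as it is.

First, I will clone CDC10 with its own promoter and a C-terminal triple FLAG tag for sensitive detection. The reading frame must end in a non-amber stop so that the engineered tRNA does not extend the protein. I will sequence this parent and check its expression.

Second, I will make three pilot mutants, each with a single amber codon. One will sit at a position already known to touch Cdc3. The parent stays in the experiment as my control.

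Third, I will grow them with and without 0.5 mM Bpa and compare full-length protein on a FLAG blot. A strong band without Bpa would mean background readthrough, so I cannot take rescue of a cdc10 mutant as proof of incorporation.

Fourth, I will expose cells on ice to 365 nm light, delivering about 54 kJ per square meter over 15 minutes, and keep matching samples dark. The known contact should shift only when it has had both Bpa and light.

If that works, I will make the other twelve. When I score them, I must remember that Bpa reaches only about 3 angstroms, so a blank position could still be near the interface. I can order the cloning primers today.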